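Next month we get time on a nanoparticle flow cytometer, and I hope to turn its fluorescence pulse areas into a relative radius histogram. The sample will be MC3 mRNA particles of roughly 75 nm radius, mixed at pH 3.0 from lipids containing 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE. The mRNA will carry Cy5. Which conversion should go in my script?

Use relative radius = (rhodamine signal / median signal)^(1/3). Premixed Rhod-DOPE scales with volume in these particles, which leaves Cy5/rhodamine nearly independent of size. The square root normally used for membrane dyes would broaden a twofold radius range to almost threefold. An area channel would require swapping half your PEG-lipid for 0.35 mol% Atto-488-DMPE-PEG.

On the new instrument, correct spillover and check that log rhodamine against log Cy5 has a slope near 1 among loaded particles. Then build the histogram from cube roots.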